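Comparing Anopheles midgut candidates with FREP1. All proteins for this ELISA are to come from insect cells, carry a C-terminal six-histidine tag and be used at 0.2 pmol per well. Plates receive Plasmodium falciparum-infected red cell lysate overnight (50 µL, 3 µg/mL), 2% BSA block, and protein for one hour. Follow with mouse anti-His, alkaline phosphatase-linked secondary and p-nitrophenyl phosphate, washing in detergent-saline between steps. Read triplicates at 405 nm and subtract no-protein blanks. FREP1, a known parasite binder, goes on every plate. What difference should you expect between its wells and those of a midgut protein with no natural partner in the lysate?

Let's start with what is on the plastic. We offer each well 150 ng of lysate, and P. falciparum contains histidine-rich proteins, notably HRP2, which some anti-His antibodies can recognise. That could produce colour without any added protein. However, our no-protein blanks contain the same lysate and antibodies, so we subtract it, along with any residual lysate phosphatase activity or haem colour. It would change the answer only if it used up most of the readable range, which the raw blanks will reveal.

Next we ask whether the tag itself could stick. Histidines can coordinate haem or share metal ions with histidine-rich proteins, and that signal would survive blank subtraction. But 0.2 pmol in an assumed 50 µL is only 4 nM, we add no bridging metal, and albumin binds both haem and trace metals. With detergent washes as well, weak tag binding is unlikely to rival a real interaction. Every protein also carries the same tag.

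Finally, could we lose the positive signal? BSA and mild detergent should suppress sticking while sparing a reasonably tight interaction. Retaining even a few per cent of the input leaves femtomoles of FREP1, enough for enzyme detection. We should develop in phosphate-free buffer, since phosphate inhibits alkaline phosphatase.

So we expect FREP1 to give a clearly positive corrected absorbance, while the protein without a partner stays near zero. Several-fold separation in raw readings is a reasonable rough expectation, although the exact size depends on development time and background. The comparison should work as planned.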